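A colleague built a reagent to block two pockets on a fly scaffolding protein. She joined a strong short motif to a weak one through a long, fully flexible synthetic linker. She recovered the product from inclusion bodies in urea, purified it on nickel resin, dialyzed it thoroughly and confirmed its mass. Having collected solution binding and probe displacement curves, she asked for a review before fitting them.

Most people would start by fitting the curves as they stand, and here that is right. Denaturation becomes a concern when a seemingly disordered fragment has local structure that presents both motifs at once. That structure may fail to return, while the strong motif keeps overall binding looking healthy. Her motifs, however, are joined by a fully flexible synthetic tether, which has no native conformation to recover. She should keep the urea protocol, fit the binding and competition constants as planned, and report them without making a second preparation.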